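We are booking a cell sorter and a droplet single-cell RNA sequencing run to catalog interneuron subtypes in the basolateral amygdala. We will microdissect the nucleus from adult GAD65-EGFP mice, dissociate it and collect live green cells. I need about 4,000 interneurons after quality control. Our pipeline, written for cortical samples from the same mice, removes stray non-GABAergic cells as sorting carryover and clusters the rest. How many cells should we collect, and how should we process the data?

Sorted single-cell data arise when an instrument selects cells by brightness and a sequencer reads whatever those cells express. The dataset therefore inherits the reporter's specificity in the dissected tissue. This line is selective for interneurons in cortex, but about a third of its green cells in the basolateral amygdala appear to be principal neurons. They are themselves fluorescent, so cleaner sorting will not remove them. Sequencing 4,000 cells would leave you short, and your pipeline would write off a major labeled population as carryover.

1. Validate the line before sorting. Stain amygdala sections from several mice for CaMKII and interneuron markers, ideally adding Slc17a7 and Gad1 in situ hybridization. Let p be the number of green cells carrying the excitatory marker divided by the number examined. This matters because the one-third estimate relies on one antibody and little tissue.

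2. Aim for at least 4,000/(1 − p) cells passing quality control. Until you know p, plan on 6,000, and sort enough extra to cover your usual capture and filtering losses.

3. Turn off the automatic carryover filter, while keeping your normal checks for doublets and ambient RNA.

4. Assign every cell a class from its transcripts. Slc17a7 identifies glutamatergic cells, whereas Gad1, Gad2 and Slc32a1 identify GABAergic cells. Passing the green gate does not establish identity, so leave ambiguous cells unresolved.

5. Build the subtype catalog from confirmed GABAergic cells, and report the glutamatergic and unresolved groups separately.

6. Compare the sequenced excitatory share with your histology. Dissociation and gating will move it somewhat, but a value near zero should make you look for misclassification or selective cell loss.

7. Repeat the main analyses with unresolved cells included to see whether your conclusions depend on them.

If you later switch to another nucleus or GAD reporter line, measure p afresh, because these figures do not transfer.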